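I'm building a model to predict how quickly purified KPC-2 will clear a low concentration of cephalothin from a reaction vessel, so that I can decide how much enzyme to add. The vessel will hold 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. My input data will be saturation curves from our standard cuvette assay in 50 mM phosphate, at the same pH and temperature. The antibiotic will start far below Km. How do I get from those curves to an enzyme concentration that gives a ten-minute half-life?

The usual route is to take kcat/Km from the standard assay and put it straight into the model, but here that would have you add about five times too much enzyme. Phosphate competes with substrate for KPC-2 at pH 7, with an apparent Ki of roughly 7 mM. Your cuvette buffer therefore inflates Km and understates the efficiency that the enzyme will have in the vessel.

Measure replicated curves in the vessel's own mixture instead. Keep its HEPES at 10 mM, because stronger HEPES raises Km too. Do not rescale the phosphate numbers using the Ki, which is too imprecise for the job. If the vessel recipe might vary, repeat the curves from 10 to 100 mM buffer at fixed pH, with NaCl balancing ionic strength, and look for a trend.

Confirm that your starting concentration is still far below the new, smaller Km. Decay is then first order, with half-life = ln 2/((kcat/Km)[E]). Set [E] = 0.693/(600 s × kcat/Km), using the efficiency measured in HEPES.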